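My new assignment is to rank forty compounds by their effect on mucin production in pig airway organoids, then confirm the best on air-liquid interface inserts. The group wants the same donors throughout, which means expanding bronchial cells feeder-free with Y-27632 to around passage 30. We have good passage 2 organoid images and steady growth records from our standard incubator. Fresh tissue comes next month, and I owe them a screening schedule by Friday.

I should expand the new cells at 2% O₂ from isolation, then differentiate in ambient oxygen with Y-27632 still present. The ranking depends on it. If I expand in our standard incubator, the flasks will look fine, but by passage 30 the organoids will very likely disintegrate and the inserts shed their cells. I could lose the screen or blame the compounds for toxicity. Turning oxygen down during the assay would come too late, and our passage 2 images offer no reassurance because oxygen matters little that early with inhibitor present.

First, I will reserve a humidified incubator at 37 °C with 2% O₂, 5% CO₂ and nitrogen making up the rest. Cells go onto collagen I in 3:1 DMEM:F12 plus 10% serum, standard cFAD supplements and 10 µM Y-27632. I will bank them at intervals and expect a mixture of shapes until passages 10 to 13.

Next comes a pilot for every donor at the screening passage. I will plate inserts at 200,000 cells/cm², give them two to four days to close, then provide differentiation medium basally only. Inserts and organoids will both differentiate at ambient oxygen with inhibitor, alongside inserts lacking it.

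The schedule must allow at least three weeks for this. I will log (sample ohms − blank ohms) × membrane area, hoping for sustained values above 1,000 Ω·cm². Peeling cells or baseline readings by day 14 will disqualify a batch. Separate cilia and mucin stains will show whether the weaker differentiation of older cells leaves enough signal to screen.

Only then will I dose, with oxygen history and inhibitor matched across compound and vehicle wells. Since this guidance rests on limited work from a single laboratory, Friday's dates will be conditional on the pilot.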